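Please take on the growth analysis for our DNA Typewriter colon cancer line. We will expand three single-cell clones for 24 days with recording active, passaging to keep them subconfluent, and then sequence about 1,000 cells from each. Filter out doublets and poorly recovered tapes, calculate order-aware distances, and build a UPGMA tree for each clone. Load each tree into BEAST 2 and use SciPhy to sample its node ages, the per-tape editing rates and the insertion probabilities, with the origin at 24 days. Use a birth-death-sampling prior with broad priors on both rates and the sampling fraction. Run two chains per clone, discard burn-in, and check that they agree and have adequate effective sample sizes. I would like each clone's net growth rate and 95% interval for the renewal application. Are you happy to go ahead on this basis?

Most of the cells these clones produce could be discarded at passage, so I first need to know whether I would be measuring growth or the splitting schedule. Random removal from a large culture acts much like sparser final sampling, which the model allows for. A clone starting from one cell should be large before it needs splitting, so I expect little distortion unless very few cells are replated. Birth, death and sampling fraction cannot all be separated under broad priors, but birth minus death can still be estimated, and that is the quantity requested.

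The edits pass through a more damaging step. They are reduced to pairwise distances, UPGMA turns those into one branching pattern, and the plan then samples only ages and parameters on that pattern. Cells can acquire the same insertion independently, tapes edit at different rates, and filled tapes stop recording, so some joins among 1,000 cells will almost certainly be wrong or arbitrary. Order-aware distances and filtering help, but cannot resolve divisions that left no mark.

SciPhy would have to explain each wrong join by invoking repeated edits and shifting node ages. Since the growth estimate comes from those ages, it risks being biased, although I cannot confidently say how far or in which direction. Its interval would also omit uncertainty about the branching. Two chains could agree perfectly and have excellent effective sample sizes because both inherited the same errors. Fixing the origin at 24 days sets the timescale without correcting the timing within it.

I am happy to proceed with one change: I will use each UPGMA tree only as a starting point and enable topology moves, so that SciPhy samples relationships along with ages and rates. Mixing will be considerably slower, so these runs should start as soon as the data arrive. The renewal will get each clone's posterior median net growth rate and 95% interval once its two chains pass the planned checks.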